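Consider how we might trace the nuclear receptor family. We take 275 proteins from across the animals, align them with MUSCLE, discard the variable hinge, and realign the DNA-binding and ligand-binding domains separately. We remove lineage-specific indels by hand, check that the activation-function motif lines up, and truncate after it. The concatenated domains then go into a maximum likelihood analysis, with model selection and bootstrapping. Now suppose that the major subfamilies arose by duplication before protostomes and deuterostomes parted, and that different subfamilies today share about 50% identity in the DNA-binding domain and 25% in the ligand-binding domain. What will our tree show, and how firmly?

Let's draw the history first. If the duplications preceded the protostome–deuterostome split, both lineages inherited the copies. A fly receptor should therefore sit closer to its vertebrate counterpart than to fly receptors from other subfamilies.

Could 25% identity leave us aligning noise? We would need widespread misalignment to erase the groups, and that is unlikely. The ligand-binding fold has conserved anchors, we have removed the hinge and indels, and identity within subfamilies is higher.

Do we have enough signal? We keep roughly 250 to 300 positions. That should resolve groups with long stems, but closely spaced ancient duplications left few changes, many since overwritten. Fast-evolving receptors, such as many in nematodes, may also attract one another. Dense sampling and modelling rate variation should limit this to a few wandering branches.

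So we expect the major subfamilies to emerge as clades, generally containing both protostome and deuterostome members, apart from lineage-specific losses. Most should have strong bootstrap support, roughly 80 to 100%, while the branching order among them will be less firm, with some nodes unresolved. That pattern supports duplication before the split, although saying which subfamily branched first requires a separately justified root.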